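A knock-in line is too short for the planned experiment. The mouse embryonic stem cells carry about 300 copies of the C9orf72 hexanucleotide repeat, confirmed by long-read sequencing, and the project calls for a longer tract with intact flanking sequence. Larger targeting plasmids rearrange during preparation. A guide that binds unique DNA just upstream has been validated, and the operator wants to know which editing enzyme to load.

Use the D10A nickase as usual. Nicking may fail to expand triplet repeats such as FXN and TCF4, and those call for wild-type Cas9. This line carries the C9orf72 hexanucleotide, where nicks do produce expansions, several times more often than contractions. A double-strand break here would often shorten the tract or damage the flanks. Nick beside the repeat, screen subclones against parental DNA, and confirm gains and flanks by sequencing. Not every lab sees the same behavior, so verify that your first plate contains longer alleles.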